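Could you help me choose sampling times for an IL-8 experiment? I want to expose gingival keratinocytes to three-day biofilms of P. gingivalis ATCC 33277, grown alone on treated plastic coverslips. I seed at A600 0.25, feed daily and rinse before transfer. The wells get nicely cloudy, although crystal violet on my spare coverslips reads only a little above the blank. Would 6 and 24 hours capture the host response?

Cloudy wells and faint staining arise when bacteria grow without staying attached, so your keratinocytes may receive almost no biofilm at either time. Heavy seeding can hinder P. gingivalis biofilm formation, so address that first.

Reseed at A600 0.01, using stock volume = 0.01 × final volume ÷ stock A600. Keep feeding daily, which this density tolerates. The evidence is informal, so run 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures and choose by blank-corrected staining after rinsing. Pilot your sampling times once the coverslips reliably carry biofilm.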